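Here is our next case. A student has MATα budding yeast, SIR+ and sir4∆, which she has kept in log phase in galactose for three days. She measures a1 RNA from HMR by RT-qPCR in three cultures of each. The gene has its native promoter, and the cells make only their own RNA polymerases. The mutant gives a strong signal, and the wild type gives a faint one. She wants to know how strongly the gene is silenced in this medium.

These numbers arise because RNA polymerase II transcribes a1 freely when Sir4 is missing, and rarely when silent chromatin is intact. After days of steady growth, the RNA level reflects that ongoing difference.

Now, when would three days in galactose worry us? It would if the sugar were driving T7 polymerase against a T7 promoter in silent chromatin. That enzyme is held back well at first but gets through with prolonged exposure, so a late harvest understates the initial protection. We would then grow the cells in raffinose, add galactose, and sample early.

But her cells make only their own polymerases. Galactose is simply their food, and it switches on no foreign enzyme to challenge the locus. Her steady-state cultures are exactly right for her question.

So go ahead with the samples she has. Normalize a1 to a stable reference transcript, divide the sir4∆ value by the SIR+ value, and report the variation among cultures. As always, check the faint signal against the detection limit and a control without reverse transcriptase.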